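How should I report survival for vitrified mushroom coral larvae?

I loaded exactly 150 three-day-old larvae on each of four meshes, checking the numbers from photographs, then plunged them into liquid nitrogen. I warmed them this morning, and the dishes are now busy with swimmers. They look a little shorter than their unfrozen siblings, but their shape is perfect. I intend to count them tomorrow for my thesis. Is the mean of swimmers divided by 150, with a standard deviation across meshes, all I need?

The detail that matters is that your swimmers look a little shorter. At a given shape, volume goes with the cube of length, so a body 70% as long holds only about a third as much. Coral larvae can apparently crack during vitrification and warming, and the pieces can swim with a perfectly normal outline. Your 150 may be exact while your numerator includes the same larva two or three times.

Here is what to do tomorrow.

1. Film the dishes at 24 hours, since some of today's swimmers may die overnight. For each mesh, count only bodies that have the control shape and make directional progress. That count is S. Spinners, stationary bodies, and irregular scraps do not qualify, even with beating cilia.

2. Take an unbiased sample of roughly 100 swimmers and 100 unfrozen siblings of the same age. Add larvae exposed only to cryoprotectant if you have them, or include them next time, to help distinguish chemical shrinkage.

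3. Punch a 2 mm hole through two layers of electrical tape and stick them on a slide. Put each larva in that well in up to 1 µl of seawater, level the meniscus, and photograph it. Calibrate with a stage micrometer.

4. Fit an ellipse to each image. With semimajor axis b and semiminor axis c, the estimated volume is (4/3)πb²c.

5. Overlay the volume histograms and compare medians. A large shift toward small bodies points to fragmentation. Finding more than 150 bodies strengthens the case, but finding fewer does not clear you, because some larvae may have died while others split.

6. State 100 × S/150 and its spread next to the treated-to-control median volume ratio. If the shift is there, label the percentage "swimmer yield" and explain that whole-larva survival could be much lower.

The size evidence for this effect is thin and comes from a single species, so let your own measurements decide the wording in your thesis.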